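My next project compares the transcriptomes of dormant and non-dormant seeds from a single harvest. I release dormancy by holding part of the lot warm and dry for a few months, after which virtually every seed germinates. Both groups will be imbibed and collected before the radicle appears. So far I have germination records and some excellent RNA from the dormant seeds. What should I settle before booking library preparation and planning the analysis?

Above all, give each group its own RNA quality forecast. Your storage treatment can lower RIN by around two units, so dormant seeds at 8 to 9 may have counterparts at 6 to 7. Good germination does not guarantee matching integrity, and the difference can persist through early imbibition. A standard threshold of 7 could therefore eliminate half your design.

The evidence for that size is narrow, so run a pilot with both groups extracted together. Uniformly lower stored replicates beside intact controls suggest a treatment effect. Erratic scores, poor controls or values far below 6 call for troubleshooting.

Next, get the facility's agreement to process RNA near 6, using a single tolerant library protocol throughout.

Because integrity will be confounded with dormancy, statistical adjustment may discard real biology. Build in a check by also incubating both lots for several days somewhere too cold for germination. Similar gene detection and dominant transcripts, with only one low-RIN group clustering far away, argue against degradation as the main driver.

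Finally, remember that elevated respiration or fermentation genes could reflect recovery from storage.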